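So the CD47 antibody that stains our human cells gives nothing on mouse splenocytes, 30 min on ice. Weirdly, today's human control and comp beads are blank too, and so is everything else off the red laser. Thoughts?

With the beads and every red channel blank, suspect the red laser or its timing. Check that it's enabled and warmed up, then run the instrument QC beads. If they fail, prime to clear bubbles, check sheath pressure and laser delay, and restart. If there's still no signal, it's one for the core or service engineer. If QC passes, check your experiment's detector selection and voltages.

Meanwhile, keep the samples cold and dark and use another cytometer, or fix in 1 to 2% formaldehyde for 15 minutes, wash, and run tomorrow.

Assuming your CD47 conjugate is red-excited, today's mouse result tells you nothing. Check the clone before repeating, though, because common anti-human clones such as B6H12 don't recognize mouse CD47. You'll probably need a mouse-specific one such as miap301, and choosing PE or FITC would bypass the red laser. Thirty minutes on ice is fine, and essentially all splenocytes should be positive.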